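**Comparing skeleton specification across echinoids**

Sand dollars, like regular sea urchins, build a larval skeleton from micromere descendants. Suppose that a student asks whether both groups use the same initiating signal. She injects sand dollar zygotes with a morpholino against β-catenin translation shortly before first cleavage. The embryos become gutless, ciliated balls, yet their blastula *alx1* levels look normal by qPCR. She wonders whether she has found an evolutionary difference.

Her injection schedule could produce the same result. A morpholino prevents new synthesis but cannot remove finished protein. In *Paracentrotus lividus*, skeletogenic genes require β-catenin, yet approximately 20 minutes of translation after fertilization brings them to near-normal levels, even though the embryos become animalized.

She should inject eggs before fertilizing them, then compare *alx1* with that in zygote-injected siblings and controls. Loss confined to the earlier treatment demonstrates dependence satisfied by brief production. The 20-minute estimate comes from one species, so she must vary the blocking time to establish the sand dollar's own window.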